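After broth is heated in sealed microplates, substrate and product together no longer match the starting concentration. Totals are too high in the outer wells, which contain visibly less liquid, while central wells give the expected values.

The outer wells are almost certainly losing water through the seal, concentrating both substrate and product.

Use a polypropylene plate with a foil heat seal, or a clamped silicone mat. For small volumes, a thermocycler with its lid at 105 °C works well. Cool and spin the plate before opening to recover condensate.

Check the fix by heating a plate of nonvolatile dye, aiming for edge and center readings within 5%. If they still differ, fill the perimeter with water and use only inner wells, or switch to screw-cap tubes. A heat-stable internal standard added before heating will correct for remaining losses.

For existing data, take concentrations from the central wells. Since those totals balance, outer wells can still give approximate conversion: rescale them to the starting molar total, subtract any product present before heating, and divide the net product by the starting substrate.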